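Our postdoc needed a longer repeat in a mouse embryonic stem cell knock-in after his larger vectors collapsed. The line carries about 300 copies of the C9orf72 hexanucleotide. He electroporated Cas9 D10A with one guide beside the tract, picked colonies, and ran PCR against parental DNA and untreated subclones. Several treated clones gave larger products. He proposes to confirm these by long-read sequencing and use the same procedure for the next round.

His plan is sound. A nickase becomes a poor choice at the FXN or TCF4 triplets, where it may produce no expansions and an adjacent wild-type Cas9 cut is preferred. This line carries the C9orf72 repeat, at which nicking favors gains over losses and cutting often brings contractions and deletions. He should keep D10A, confirm length, purity and mosaicism as proposed, and check the flanks and guide site before repeating. Outcomes differ between labs, so he should count gains and losses on the next round's first plate.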